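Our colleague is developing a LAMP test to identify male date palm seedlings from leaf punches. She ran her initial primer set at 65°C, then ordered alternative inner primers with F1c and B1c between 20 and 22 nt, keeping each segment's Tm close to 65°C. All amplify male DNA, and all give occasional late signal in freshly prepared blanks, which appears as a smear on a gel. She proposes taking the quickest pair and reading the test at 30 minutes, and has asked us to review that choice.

Shorten F1c and B1c together from their 5′ ends, and screen the range of about 12-17 nt before settling on a pair. Her alternatives all sit within the same narrow convention, so they say little about how well this site could perform. Much shorter stems often give less background or earlier positives. They probably work because folding within a strand is more stable than a two-strand Tm suggests, and the smaller primers may have fewer unwanted interactions. An early reading leaves the source of the smear in place.

For the new order, she should start from one existing pair and retain its F2 and B2, along with the outer and loop primers. The targets below apply to both stems, with nearest-neighbor Tm calculated on each stem in isolation.

| Pair | Approximate length | Approximate Tm |
|---|---|---|
| A | 17 nt | 57°C |
| B | 15-16 nt | 52°C |
| C | 14 nt | 47°C |
| D | 12 nt | 40°C |

AT-rich stems will need additional bases, and a few degrees of disagreement between calculators is normal. Pair D belongs in the order because background sometimes persists until Tm falls to around 40°C or just below. Stems of about 10 nt risk a sluggish assay. The full FIP and BIP deserve a particularly strict dimer check, given their length and concentration.

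She should incubate replicate male samples and no-template controls for 90 minutes, adding a conventional pair only if space permits. No pair should be skipped, as its neighbors will not predict its behavior. The worst control places each pair in one of four descending grades: minimal signal, weak endpoint signal, amplification after 45 minutes, or amplification before 45 minutes. Speed decides only within the cleanest grade, so the winner may be a couple of bases shorter than the quickest pair. If all remain dirty, she needs a different site.

Approval should wait for about 20 negatives, a dilution series in leaf extract, and a gel showing ladder-like product. The suggested ranges have not been widely tested across genes or mixes, and only her dilutions will show whether sensitivity holds.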